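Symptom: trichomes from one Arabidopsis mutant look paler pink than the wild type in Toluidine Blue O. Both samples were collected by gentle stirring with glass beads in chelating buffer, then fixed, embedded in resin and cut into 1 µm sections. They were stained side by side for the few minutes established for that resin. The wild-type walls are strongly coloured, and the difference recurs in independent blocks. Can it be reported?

Yes, report it as weaker staining consistent with less acidic pectin. Paleness is misleading when whole, unfixed trichomes are stained briefly after gentle stirring, because those cells take about an hour to colour, probably owing to their intact surfaces. Your material was sectioned, so the dye meets the cut wall directly, regardless of how the cells were collected. Keep your established staining time. Compare sections of equal thickness under identical illumination, and confirm with a second pectin stain, such as Ruthenium Red, as you would for any histochemical difference.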